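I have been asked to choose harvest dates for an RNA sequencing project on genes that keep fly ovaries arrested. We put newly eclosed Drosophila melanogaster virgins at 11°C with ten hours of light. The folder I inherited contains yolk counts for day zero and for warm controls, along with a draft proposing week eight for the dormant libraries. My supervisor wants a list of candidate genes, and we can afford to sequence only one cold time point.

The gene list depends on the ovaries being arrested on harvest day, and nothing in the folder establishes that. By six to nine weeks, about half the females may have yolk despite uninterrupted cold. Yolky chambers are large and rich in RNA, so they could dominate a pool labelled dormant. Harvesting very early has the same drawback, since roughly half have yolk at one to two weeks. The low point should lie between those periods, near week three.

I will pencil in three weeks, but that timing comes from one laboratory, so I need a pilot in our strain.

First, I will set up at least four independent vials of about ten females for each of weeks 0, 1, 2, 3, 4, 6 and 9. Weeks two and four should bracket the minimum.

Next, I will count any female with a chamber at stage 8 or later as positive, also recording her most advanced stage and any degeneration. Fresh females should all score negative, and those kept a week at 25°C should all score positive.

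For each date I will calculate the positive fraction p and its standard error, sqrt(p(1−p)/n), where n is the number dissected. With forty females, the 95% margin near one half is about 15 points before vial variation, so I should not chase small dips.

I will also rewarm spare females at three weeks. Some mature eggs within a week would confirm that the arrest is reversible.

Then I will harvest a new cohort at our own minimum, scoring siblings that day. If yolk remains common even then, I will sort ovaries by stage before pooling. Any second strain gets its own pilot.

Finally, early yolk is probably resorbed, although dissecting different females each week cannot prove it. Some transcripts at the minimum may reflect that clearance, and I will flag this alongside the candidates.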